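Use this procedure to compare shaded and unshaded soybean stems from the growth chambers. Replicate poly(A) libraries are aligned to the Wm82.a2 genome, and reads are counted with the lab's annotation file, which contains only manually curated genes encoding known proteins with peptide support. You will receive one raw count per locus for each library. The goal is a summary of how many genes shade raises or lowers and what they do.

Residual rRNA can mimic many regulated genes when it differs between groups and the annotation includes ribosomal DNA models, as the full Wm82.a2 set does. Our file contains only confirmed protein-coding genes, so the usual procedure applies.

1. Filter out weakly expressed genes, because they offer little statistical power.
2. Normalize from the count table and test in edgeR, to account for depth and replicate variation.
3. Tally each direction at adjusted P ≤0.05 and summarize functions directly, since every counted locus represents an mRNA.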